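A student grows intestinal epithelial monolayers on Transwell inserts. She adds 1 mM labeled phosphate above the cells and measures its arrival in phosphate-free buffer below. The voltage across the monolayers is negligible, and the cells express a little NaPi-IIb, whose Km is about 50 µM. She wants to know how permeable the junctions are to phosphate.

Run matched inserts with 1 mM labeled phosphate below and none above, and compare the two directions.

Question 1: Why is downward flux insufficient?
Answer: Even a scarce carrier at saturation may transport more than the junctions let through.

Question 2: What would support a paracellular route?
Answer: Fluxes per unit area should match, because diffusion has no preferred direction at zero voltage.

Question 3: What if downward flux is greater?
Answer: The difference estimates active transport. Upward flux divided by donor concentration estimates junctional permeability, provided secretion and leaks are negligible.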